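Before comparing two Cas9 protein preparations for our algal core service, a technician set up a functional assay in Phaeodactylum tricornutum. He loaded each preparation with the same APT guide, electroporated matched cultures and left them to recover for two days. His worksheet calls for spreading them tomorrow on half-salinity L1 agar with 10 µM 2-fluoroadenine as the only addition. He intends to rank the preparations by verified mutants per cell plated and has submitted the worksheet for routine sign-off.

Add adenine at 5 µg/ml to the 2-fluoroadenine agar for both preparations. As written, the assay is likely to miss a substantial share of recoverable knockouts. Both proteins would look weaker than they are, and smaller counts would make the ranking less certain.

Trying the supplement on the parental strain would give the wrong answer, because this concentration visibly damages wild-type cells. Arguing that APT mutants have no enzyme to salvage it is equally misleading. Adenine improves their recovery after editing by an unidentified route, and the plates remain selective.

The worksheet should also specify several plating densities, at least two weeks of incubation, and genotyping of both alleles after restreaking. For each protein, multiply the colony count by the verified fraction and divide by the cells plated. Measure survival of electroporation on plain medium.

Since the recommendation rests on limited comparative evidence, check it before making this a standing assay. Divide one extra transformation evenly over the two agar recipes, compare their yields, and confirm that cells given no guide grow on neither.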